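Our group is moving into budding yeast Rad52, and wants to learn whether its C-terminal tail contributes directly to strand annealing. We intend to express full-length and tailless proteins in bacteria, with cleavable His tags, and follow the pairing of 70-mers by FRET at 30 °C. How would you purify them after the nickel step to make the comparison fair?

You are cutting a piece from a ring-forming protein and reading out the whole population. Such a cut can change both what each particle does and which kinds of particle are present, and a bulk rate confounds the two.

Human RAD52 shows how this can happen. It can yield open rings alongside closed ones that bind and anneal DNA less well, with C-terminal deletions favoring closure. Even there, labs obtain different results, so for yeast this is only a suspicion. If it holds, you would overestimate the tail's direct contribution.

I would put each preparation over a high-resolution ion exchanger and inspect every peak by electron microscopy class averaging. Don't rely on gel filtration, intact mass or circular dichroism to show uniformity. The human conditions are a starting point: Resource S, 25 mM HEPES pH 7.0, reductant and 0.2–0.6 M NaCl. Elution order and subunit counts may not transfer, and even a lone peak needs imaging. If both proteins have the same single form, compare them directly. Otherwise, separate the forms and compare like with like, ideally open rings, before giving the tail a function.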